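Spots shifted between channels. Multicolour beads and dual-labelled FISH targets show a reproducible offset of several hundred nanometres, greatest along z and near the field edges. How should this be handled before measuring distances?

Measure the offset with beads and correct it in three dimensions before calculating any distances. A reproducible shift that is worst along z and towards the edges is characteristic of chromatic aberration, and because it varies across the field, a single translation will not remove it.

First minimize it with a plan apochromat objective, number 1.5 coverslips, and immersion medium and correction collar matched to the sample. Then image 100 to 200 nm multicolour beads in the same mountant, with the same optics and z-steps of about 100 to 200 nm. Collect a hundred or more isolated beads covering the field.

Locate their centres by 3D Gaussian fitting and fit a transform from each channel to one reference channel. Start with an affine transform, moving to a second-order polynomial if the residuals show a spatial pattern. Apply it to spot coordinates, which avoids interpolating the images. Chromagnon is a good free option if you need registered images.

Validate on dual-labelled FISH targets not used in the fit, since beads on glass can miss depth-dependent shifts. Subtract any consistent remaining z offset. Residuals of a few tens of nanometres laterally and 50 to 100 nm axially are realistic. Report them, because localization error inflates short distances.

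Recalibrate each session, and if the edges remain poor, measure only in the central field.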